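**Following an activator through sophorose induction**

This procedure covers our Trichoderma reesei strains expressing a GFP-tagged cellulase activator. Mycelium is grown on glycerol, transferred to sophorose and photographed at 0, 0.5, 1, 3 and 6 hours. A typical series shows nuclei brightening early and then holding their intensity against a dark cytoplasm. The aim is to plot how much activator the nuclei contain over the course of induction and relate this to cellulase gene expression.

Such a plateau can arise because the activator persists, or because it is degraded while its protease-resistant GFP goes on fluorescing. Free GFP appears to leave nuclei poorly in this fungus, so both cases can look identical. The blot in steps 3 to 5 distinguishes them.

1. Complement the deletion strain with both tag orientations. Tagging the wrong end can impair function and weaken the signal severalfold.
2. Freeze mycelium immediately after each imaging session, so both measurements describe the same moment. Extract cold with protease inhibitors to limit further cleavage.
3. Run an anti-GFP Western blot with about 20 µg per lane. Retain the whole range from the fusion down to 27 kDa, since trimming could discard free GFP.
4. Include untagged extract to identify nonspecific bands, a much smaller load of GFP-only extract to mark the free tag, and a stable fusion to expose extraction damage. Image the GFP-only strain to see whether GFP equilibrates across the nuclear envelope.
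5. Quantify unsaturated bands. Record the loading-normalized full-length signal and calculate intact fraction = full-length signal / sum of all GFP-specific bands. A consistently high fraction supports using fluorescence. If it falls, plot the full-length signal instead.
6. Blot nuclear fractions before claiming nuclear amounts, because whole-cell extracts do not show location.
7. Compare the curve with target transcripts. To test turnover, add cycloheximide, starting around 50 µM, and check whether the full-length band fades faster than fluorescence.
8. Treat the earliest images cautiously. GFP needs roughly 30 minutes to mature, so they may underestimate the protein.

Repeat this for every fusion, since some stay largely intact. The size of the overestimate is not established, and degradation inside nuclei is inferred. Without a blot, write that nuclear GFP fluorescence persisted and that intact activator was undetermined and could have declined.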